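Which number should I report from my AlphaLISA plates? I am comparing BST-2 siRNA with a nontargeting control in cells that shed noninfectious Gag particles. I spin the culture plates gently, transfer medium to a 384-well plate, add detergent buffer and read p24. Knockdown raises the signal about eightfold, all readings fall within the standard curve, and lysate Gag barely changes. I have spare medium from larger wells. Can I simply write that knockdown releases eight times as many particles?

Pellet the particles before adding detergent, and compare the p24 in those pellets. Your antibodies cannot tell whether capsid arrived in a particle or was already loose in the medium. In the nontargeting wells, BST-2 keeps particles on the cells, so loose protein may supply most of the signal. That inflates your denominator. An apparent five- to eightfold change can be nearer twenty- to fortyfold for particles, even with a perfect standard curve.

Set aside a little of each cleared medium first. Spin matching volumes of the rest for three hours at 23,000 g, or ultracentrifuge them through 20% sucrose for cleaner pellets.

Next, read the starting medium, the resuspended pellet and the liquid above it. Turn concentrations into total amounts for the volume you spun. Pellet plus liquid should equal the starting amount. Take particular care with the tiny control pellet, since losing some makes knockdown look more powerful.

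Work out f, the pellet amount divided by the starting amount, for each siRNA. Your two readouts are connected by this equation:

Pellet ratio = whole-medium ratio × f(knockdown) / f(control).

Report the pellet ratio after normalizing to lysate Gag. Experience with this bias is mixed across labs, so let your own f values decide whether it applies. If they are similar, your quick plate assay is adequate.

Finally, run a dilution series of the knockdown pellet beside the control pellet on a western blot. The dilution giving equal capsid bands provides a second estimate. Look for altered Gag cleavage too, because immunoassays often underdetect the precursor.

Bear in mind that pellet p24 tracks particle counts only when Gag per particle is comparable, and that you measure only the restriction your knockdown removes. If you cannot do the spin, report "eightfold more supernatant p24" and describe it as a likely floor for the particle effect, without applying a multiplier or quoting a percentage retained.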